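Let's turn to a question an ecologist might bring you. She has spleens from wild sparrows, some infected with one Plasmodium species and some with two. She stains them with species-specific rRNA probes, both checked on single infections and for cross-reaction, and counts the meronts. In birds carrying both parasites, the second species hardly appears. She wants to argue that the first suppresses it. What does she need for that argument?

She first needs to know whether the second species is scarce or merely unstained. Probes that behave well in controls can still miss meronts in co-infected tissue, and percentages built from their sum always reach one hundred, however much was missed.

So she cuts consecutive sections and applies the first species probe, a genus-wide probe, and the second species probe. She does this for every bird, because losses can appear in one specimen and spare the next. In matching regions she counts meronts per unit area, excluding blood stages. Call those densities A, G and B.

If A + B agrees with G, ordinary shares are reasonable. A clear excess suggests cross-hybridization or weak genus staining. If it falls short, she reports 1 − (A + B)/G as unassigned, and the second species' share lies between B/G and 1 − A/G. Those bounds assume equal detection by the genus probe and no third species. They have not been validated experimentally, and she should repeat genus sections to see how much sampling alone moves them.

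Even confirmed scarcity won't demonstrate suppression, because she doesn't know when either infection began.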